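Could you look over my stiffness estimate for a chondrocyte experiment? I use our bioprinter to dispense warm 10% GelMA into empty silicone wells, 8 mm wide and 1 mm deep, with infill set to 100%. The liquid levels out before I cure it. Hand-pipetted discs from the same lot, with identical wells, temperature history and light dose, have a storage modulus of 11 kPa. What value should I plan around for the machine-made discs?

Plan around 11 kPa. Cast values become misleading when GelMA is printed within a gelatin microparticle bath, where it can end up at less than a tenth of its cast stiffness, probably through pores left by melted particles. Your ink flows into empty wells, so it picks up no particles and your discs are effectively castings. Use the hand-pipetted value without correction, keep the curing conditions matched, and include a few dispensed discs in your normal rheometer checks as you go ahead with the chondrocytes.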